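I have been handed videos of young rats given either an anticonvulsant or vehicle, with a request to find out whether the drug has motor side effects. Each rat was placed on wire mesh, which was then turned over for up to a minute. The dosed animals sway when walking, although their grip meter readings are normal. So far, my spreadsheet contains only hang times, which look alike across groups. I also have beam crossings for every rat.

I should count forelimb-only hangs as possible evidence of skill. Marking them as errors could make the drug look beneficial, since steady animals can probably spare their hindfeet while wobbly ones cling.

With treatment hidden, I'll tally each time the hindpaws let go while the forepaws hold, logging slips straight into falls elsewhere. I'll also count and time stops of about a second or longer, reading more as worse. Matching hang times could conceal both differences.

This rests on limited mouse evidence, so I'll check within each group that frequent releasers make fewer beam errors.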